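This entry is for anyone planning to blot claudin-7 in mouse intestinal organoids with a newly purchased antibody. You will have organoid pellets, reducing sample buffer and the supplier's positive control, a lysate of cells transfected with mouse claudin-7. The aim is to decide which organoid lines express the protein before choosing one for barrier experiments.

1. Transduce a line that has claudin-7 mRNA with two independent shRNAs, separately, and a non-silencing control. These samples will identify the band. The supplier's lysate cannot, because endogenous claudins can migrate well above their transfected versions.
2. Harvest at matched density and differentiation, so that maturity does not imitate knockdown.
3. Divide each lysate, heating one portion at 100 °C for 10 minutes and warming the other to 37 °C. Running both together reveals any dependence on boiling.
4. Resolve and transfer roughly 15 to 250 kDa, leave the membrane intact, and image it from top to bottom. A strip at the predicted mass could miss the protein entirely.
5. Select the band weakened by both shRNAs. If it is high only when boiled, suspect aggregation and use the warmed preparation. If nothing weakens, confirm silencing by qPCR before blaming the antibody.
6. Record the band's apparent mass and preparation, since size alone gives no subunit count. Score the remaining lines on uncut membranes, using that band.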